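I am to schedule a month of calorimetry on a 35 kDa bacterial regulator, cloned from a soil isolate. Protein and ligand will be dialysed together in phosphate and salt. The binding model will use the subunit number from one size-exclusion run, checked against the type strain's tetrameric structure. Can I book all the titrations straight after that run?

Buffer mismatch is the usual calorimetry worry, but dialysing together covers it.

What bothers me is that everything depends on recognising a species by its position. Related forms can migrate alike and get filed under the familiar name. Blots of gasdermin D do this: two nearly equal fragments are measured as the pore-forming one, overstating activation.

My equivalent would be a compact hexamer eluting near 140 kDa. I would accept four subunits and spend a month fitting cooperativity with too few sites.

Even a perfect match to the crystal cannot exclude that, so assembly gets the first week. I'll compare our sequence with the type strain's, since one cysteine can change the state, and run SDS-PAGE with and without reductant. I'll measure native masses across 0.2–40 µM, adding a DTT comparison if linked dimers appear, then check by light scattering in the titration buffer at working concentration. I'll book the titrations once the methods agree.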